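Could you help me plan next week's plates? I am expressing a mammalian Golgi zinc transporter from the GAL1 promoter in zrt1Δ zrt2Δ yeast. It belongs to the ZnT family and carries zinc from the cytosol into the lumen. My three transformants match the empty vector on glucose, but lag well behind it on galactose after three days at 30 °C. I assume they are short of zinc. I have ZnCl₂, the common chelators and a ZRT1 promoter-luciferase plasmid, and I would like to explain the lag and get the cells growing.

The usual approach is to give a struggling uptake mutant more zinc and look for recovery. Its flaw appears with ER or Golgi ZIPs, which release zinc into the cytosol and can apparently push it to harmful levels even in this host. Added zinc may then make a sick strain sicker, which is hard to interpret, so rescue by the cell-permeable chelator TPEN is the better test.

Your protein, however, carries zinc out of the cytosol. Its activity would deepen the shortage these cells already have, so supplementation is the right experiment.

1. Grow all three transformants and the vector control in selective raffinose medium, so that glucose repression does not delay induction.
2. Wash the cells, adjust them to the same optical density and prepare tenfold serial dilutions.
3. Spot them on selective galactose plates with no supplement and with a modest range of ZnCl₂, such as 10, 100 and 500 µM. Prepare a matching glucose series as the uninduced control.
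4. Incubate at 30 °C and photograph all plates at the same times. Compare each transformant with the vector on the same plate, because the host may also benefit from zinc. You are looking for better growth of the transformants together with a narrower gap.
5. Measure the ZRT1 reporter in induced cultures, normalized to cell density. Its signal rises as cytosolic zinc falls, so a value above the vector's supports your explanation. Include a moderately supplemented culture, since the reporter may already be near its ceiling in this host.

If zinc closes the gap and the reporter agrees, report the lag as consistent with cytosolic zinc limitation, and use the lowest supplement that restores growth. If zinc does nothing, try a weaker promoter and a transport-dead mutant to check for an ordinary expression burden.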